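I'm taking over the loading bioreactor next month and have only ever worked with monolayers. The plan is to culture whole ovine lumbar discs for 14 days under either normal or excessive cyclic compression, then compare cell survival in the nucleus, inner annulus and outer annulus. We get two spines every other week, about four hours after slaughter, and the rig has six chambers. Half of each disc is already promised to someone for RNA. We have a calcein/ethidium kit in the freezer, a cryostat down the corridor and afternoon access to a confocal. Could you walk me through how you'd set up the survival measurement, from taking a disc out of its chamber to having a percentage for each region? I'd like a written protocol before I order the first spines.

I'd stain fresh slices after a short collagenase treatment and image them that afternoon. Otherwise calcein can miss live cells in the dense outer annulus while ethidium still stains, so healthy tissue reads as dead. Skip the cryostat, because freezing ruptures the membranes this kit tests.

1. Remove the endplates, halve the disc sagittally and snap-freeze the RNA half.
2. Cut a 3 mm sagittal slice with a fresh blade and separate the three regions into 3 to 5 mm pieces, keeping them moist.
3. Incubate in 1 mg/mL Collagenase P in serum-free DMEM for one hour at 37°C.
4. Stain in serum-free medium with 5 to 10 µM calcein AM and 2 µM ethidium homodimer for one hour at 37°C.
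5. Rinse and take three 10x stacks per region at preset positions. Image about 50 to 150 µm deep in 5 µm steps, since cutting kills surface cells.
6. Count blind in 3D in Fiji, aiming for 200 cells per region and scoring double positives as dead.
7. Calculate 100 × live/(live + dead), treating each sheep as one replicate.

Run three discs per spine, balancing loads across animals and levels. Stain every region of a spare at day 0 as your baseline, alongside a piece killed in 70% ethanol. Only the live control can reveal calcein failure.

Use the first delivery for practice, since this bovine digestion may need adjusting for sheep. Look for roughly 80% survival or better in every fresh region, and check that digestion doesn't lower red counts in killed tissue. If the annulus still stains poorly or confocal time is tight, switch to lactate dehydrogenase staining with an ethidium counterstain on cryosections, which lets you bank samples but can miss deaths in the last 36 hours.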